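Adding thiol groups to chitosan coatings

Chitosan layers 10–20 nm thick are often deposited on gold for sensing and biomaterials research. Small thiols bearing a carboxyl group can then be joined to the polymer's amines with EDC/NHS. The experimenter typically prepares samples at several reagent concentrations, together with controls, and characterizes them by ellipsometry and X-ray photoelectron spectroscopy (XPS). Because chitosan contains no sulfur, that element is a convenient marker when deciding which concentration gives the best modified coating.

Sulfur is a useful measure of loading only while the coating remains intact. Thiols bind gold strongly and, in excess, appear to displace the adsorbed polymer. The sample richest in sulfur may thus be the most damaged. Evidence for this mechanism is indirect, and the safe range should be established for each system.

Begin with integrity. Couple near pH 6.5 to avoid dissolving the film, compare dry thickness with a buffer-only control, and include Au 4f in the elemental composition. Thinning accompanied by increasing gold indicates detachment. Reject such conditions, as well as any showing gold thiolate near 162 eV. As concentration increases, film loss becomes evident before thiolate does, so the sulfur spectrum alone cannot certify a coating.

For acceptable films, calculate:

Thiol and disulfide sulfur = total sulfur × fraction of S 2p area near 164 eV.

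Use the lowest concentration at which this quantity plateaus, check adsorption with a control lacking EDC/NHS, and confirm stability by soaking under service conditions. Displacement should not constrain thick films, coupling in solution or supports that do not bind thiols.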